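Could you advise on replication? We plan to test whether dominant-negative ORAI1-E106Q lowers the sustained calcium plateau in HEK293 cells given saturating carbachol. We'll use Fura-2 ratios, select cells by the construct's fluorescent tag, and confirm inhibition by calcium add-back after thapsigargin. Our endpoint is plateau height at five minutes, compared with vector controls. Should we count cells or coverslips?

Uneven dye loading is the usual concern, but your ratios largely cancel it. I paused instead over using a crippled protein as an off switch, since a little surviving function can drive a sensitive response. In flies, a leaky repressor can permit enough gene knockdown to damage neurons while a reporter stays dark.

That requires a response that runs on very little. Oscillations qualify: they can persist with this mutant despite a flat add-back, probably on undetectable influx. Your strongly stimulated plateau needs substantial influx, so add-back is a suitable guide.

Go ahead, and count coverslips. Average the baseline-subtracted plateau across tagged cells on each, run both groups on every imaging day, and repeat over at least three independent transfections. Compare the groups with transfection as a blocking factor.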